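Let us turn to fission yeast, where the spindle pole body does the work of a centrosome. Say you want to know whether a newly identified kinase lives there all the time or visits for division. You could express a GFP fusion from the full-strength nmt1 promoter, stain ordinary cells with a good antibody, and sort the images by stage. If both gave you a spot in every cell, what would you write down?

You would write that permanent residence is unsettled. In Dictyostelium, overexpressed Nek2 and Plk fusions stay on the centrosome all cycle, while knock-ins are detectable there only around mitosis. One antibody against Nek2 gives permanent staining as well, despite producing a single Western band. So two methods can agree without establishing the native schedule. Excess protein may bind at the wrong time, and an antibody may see something else of the same size.

Overexpression does not do this to every protein, and the evidence comes from an amoeba, but for your yeast kinase you should assume that the same trap is possible.

Here is what you do. Put mNeonGreen at the C terminus of the chromosomal gene, leave its promoter in charge, and check the integration by PCR. When a spot is too dim, resist going back to nmt1, and put two copies of the fluorophore on each molecule. Then film living cells with labelled tubulin, align the movies on spindle formation, and write down when the knock-in appears and disappears.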